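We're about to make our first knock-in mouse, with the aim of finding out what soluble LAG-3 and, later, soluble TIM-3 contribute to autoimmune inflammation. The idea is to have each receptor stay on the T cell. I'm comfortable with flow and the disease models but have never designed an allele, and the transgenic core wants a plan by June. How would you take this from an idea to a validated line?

I'd make each receptor cleavage-resistant by altering its membrane-proximal stalk at the endogenous locus, starting with LAG-3 and proving the design in cells first. ADAM10 and ADAM17 shed both receptors and often tolerate point mutations, so compare several short stalk deletions or replacements. The Vignali lab has noncleavable LAG-3, including a conditional knock-in, so ask about that mouse before building yours.

Before June, express the candidates in LAG-3-deficient T cells. Choose one that releases no soluble protein by ELISA after activation or PMA, yet still reaches the surface, binds ligand, associates with its membrane partners and inhibits. Check for soluble splice forms too, which would escape this strategy.

Give the core that sequence for CRISPR editing in zygotes of your disease model's background, preserving splice sites and adding a silent genotyping site. Sequence across the locus beyond the donor ends, check donor copy number, and backcross two independent founders at least twice. Cd4 is next door, so confirm normal CD4 expression. In homozygotes, measure serum LAG-3, surface kinetics and baseline immunity against littermates. Allow about a year.

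The main catch is that blocking shedding also raises surface receptor, so a phenotype could reflect either change. Plan an arm restoring soluble LAG-3 to physiological levels, using the untagged ectodomain because Fc fusions behave differently. Then repeat the process for TIM-3 as a separate line, designing around its own cleavage site, since a change that protects one receptor may not protect another.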